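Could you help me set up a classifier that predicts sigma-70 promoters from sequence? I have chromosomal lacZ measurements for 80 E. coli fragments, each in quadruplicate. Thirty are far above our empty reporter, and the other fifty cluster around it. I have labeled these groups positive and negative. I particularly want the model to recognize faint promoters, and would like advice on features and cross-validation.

Fix the labels first, because your fifty negatives may include the faint promoters you want. An insert can lower reporter background enough to cancel its own promoter's signal, and replication cannot reveal that.

1. Keep the thirty positives and relabel the fifty as unresolved.
2. For as many as practical, locate candidate −10 elements on both strands, ideally from mapped starts. Rebuild each fragment with an A-to-T change at −11 in every candidate, preserving length and junctions.
3. Measure each original beside its fully inactivated partner and the empty reporter under identical conditions. Activity is the original's mean minus the partner's, with independent standard errors combined in quadrature.
4. Label reproducible decreases positive, and seek confirmation by in vitro transcription. Treat the others as provisional negatives for the elements and conditions tested.

Do not apply one mutant's baseline to the whole collection. Little is known about how these shifts vary, so each fragment needs its own.

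Then fit a regularized logistic model using −10 score, −35 score and spacing. Exclude unresolved fragments and keep overlapping sequences in the same validation fold.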